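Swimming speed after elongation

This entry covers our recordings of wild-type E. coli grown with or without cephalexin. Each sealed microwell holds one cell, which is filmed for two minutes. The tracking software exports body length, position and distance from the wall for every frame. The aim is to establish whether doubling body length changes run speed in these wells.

Compare the treated and untreated wild-type tracks directly. Cephalexin can increase clumping through Antigen 43, which calls for a flu deletion when it affects crowded suspensions. A cell alone in its well has no neighbour to bind.

1. Exclude frames near walls by the same rule in both groups, because walls alter swimming.
2. Divide distance by elapsed time during runs, because including tumbles lowers the estimate.
3. Average within each cell, because successive frames are correlated.
4. Report the difference across independent cultures, because motility varies between preparations.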